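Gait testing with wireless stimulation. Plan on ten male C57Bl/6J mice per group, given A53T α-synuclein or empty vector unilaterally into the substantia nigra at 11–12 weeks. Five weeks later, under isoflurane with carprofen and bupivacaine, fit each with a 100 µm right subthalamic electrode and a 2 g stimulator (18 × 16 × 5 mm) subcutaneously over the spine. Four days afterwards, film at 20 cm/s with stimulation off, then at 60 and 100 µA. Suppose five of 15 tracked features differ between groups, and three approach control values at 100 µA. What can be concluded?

Your mice will be carrying roughly 7 to 8% of their body weight four days after surgery, which could well alter stride and posture. However, both groups have the same operation, electrode and load, and the stimulation comparison is within each animal. To create the group difference, the implant would have to affect A53T mice substantially more than controls. That is possible, but unlikely to dominate if weights and recovery are similar. Hardware also can't readily explain an improvement on switching the current on, since it is present throughout. The fixed belt speed removes another major source of gait differences.

The less securely cancelled effect is order, because 100 µA always comes last, after some practice and fatigue. Controls undergo the same sequence, so shared drift can be measured. Only adaptation peculiar to the A53T mice would mimic rescue, and it would have to close much of the deficit within a few runs. That seems less likely than a stimulation effect, particularly if 60 µA gives intermediate values. A final stimulation-off run would check it cheaply.

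You can reasonably conclude that A53T expression alters gait relative to empty vector in implanted mice, and that 100 µA subthalamic stimulation acutely improves part of that phenotype, moving three of five affected features towards control values. This assumes right-sided injections, correct electrode placement and a larger shift in A53T mice than in controls. It supports partial symptomatic benefit, while absolute gait values apply only to implanted animals and disease modification remains untested.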